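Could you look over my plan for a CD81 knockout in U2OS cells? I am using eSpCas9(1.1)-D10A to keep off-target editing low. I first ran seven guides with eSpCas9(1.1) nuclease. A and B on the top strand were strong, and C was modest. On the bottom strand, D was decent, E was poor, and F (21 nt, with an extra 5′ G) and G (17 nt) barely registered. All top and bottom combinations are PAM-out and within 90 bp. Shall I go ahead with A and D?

Test all twelve pairs with eSpCas9(1.1)-D10A before committing, and keep E, F and G in. Guides that barely cut with this nuclease can work well as nickase partners, particularly beside a strong guide, so A with F could beat A with D.

Run three independent transfections at constant total DNA, including a non-targeting control and each guide alone with nickase. The singles should show little knockout and serve only as controls. Read transfection around day 3 and CD81 loss around day 10, then calculate (knockout fraction − background) / transfected fraction. Eliminate a guide only when all its pairs trail by clearly more than replicate variation.

Repeat the front-runners and sequence across both nicks, expecting mostly deletions. Take the best pair that reproduces, and let predicted off-targets resolve ties. If nothing works well, try ordinary D10A or Sniper-Cas9-D10A before ordering new spacers. Sniper may suit G better, at some cost in specificity.

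Rescue has been seen at only a few targets. Check whether F's extra base matches the genome, since a mismatch makes the outcome less certain, but test it either way.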